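A cursor veers away from the hand's path, and people compensate partly by aiming off target. To isolate unconscious learning, I read, experimenters occasionally tell them to stop aiming. Some aiming probably persists, making unconscious relearning look better than it is. My note: declaring a process stopped doesn't make its contribution zero.

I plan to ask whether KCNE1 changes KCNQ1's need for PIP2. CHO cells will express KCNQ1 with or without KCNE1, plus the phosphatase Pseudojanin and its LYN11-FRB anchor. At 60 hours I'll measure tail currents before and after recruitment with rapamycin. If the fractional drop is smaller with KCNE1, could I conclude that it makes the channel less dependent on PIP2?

My "before" reading assumes a zero too. Whatever keeps working during a reference measurement distorts it, and unequal distortion can pass for a difference between groups. The unrecruited enzyme is my lingering aim, although it would lower the reading. The more sensitive channel might lose most of its current beforehand, leaving largely background current that ignores rapamycin. I could rank the two backwards.

So I couldn't conclude that yet. Pseudojanin plus anchor can nearly eliminate KCNQ1/KCNE1 current without rapamycin, though reports are mixed and I must check my own cells. For each channel, I'll compare uninduced current density with dead enzyme plus anchor, using 10–25 cells per group, chosen by fluorescence however small their currents. Wherever the baseline is reduced, I'll report that loss and apply the ratio only to the surviving current.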